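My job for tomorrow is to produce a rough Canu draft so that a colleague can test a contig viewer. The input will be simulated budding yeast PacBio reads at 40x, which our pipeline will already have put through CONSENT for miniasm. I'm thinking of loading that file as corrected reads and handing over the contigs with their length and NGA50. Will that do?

I wouldn't take this shortcut with real Arabidopsis or simulated C. elegans reads, where letting CONSENT stand in for Canu's correction makes NGA50 over ten times smaller. Those call for raw input. But mine are simulated yeast reads, for which the price is only about a tenth of NGA50, and all that's wanted is a draft. Slightly shorter contigs will exercise a viewer perfectly well. I'll reuse the file, run Canu with `-corrected -pacbio` and `genomeSize=12m`, and pass the contigs along.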